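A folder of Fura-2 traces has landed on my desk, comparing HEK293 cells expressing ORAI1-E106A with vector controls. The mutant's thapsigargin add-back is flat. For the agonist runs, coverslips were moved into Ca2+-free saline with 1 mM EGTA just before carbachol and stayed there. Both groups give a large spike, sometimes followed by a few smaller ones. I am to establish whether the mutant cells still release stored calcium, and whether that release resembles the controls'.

Spikes in cells with a pore mutant make me pause for a moment. When there is calcium outside, influx too slight to register in an add-back can apparently keep stores supplied and oscillations going. Calling such spikes independent of entry would require a Gd3+ or triple-knockout comparison under the same stimulation.

These runs, though, were made in EGTA with no added calcium. Even a partly working channel has essentially no calcium to admit, so hidden influx cannot be feeding the response. The spikes come from internal stores, and I need no extra blocker to say so.

I'll do the ordinary analysis. For each cell, I'll subtract the prestimulus 340/380 ratio, take the height of the first peak and integrate the response over a fixed window. Then I'll average by coverslip and compare the groups, giving the difference with its confidence interval and the fraction of cells that responded. Fading spikes are expected as calcium is pumped out. If the groups agree closely, I'll report that carbachol-evoked release is preserved.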